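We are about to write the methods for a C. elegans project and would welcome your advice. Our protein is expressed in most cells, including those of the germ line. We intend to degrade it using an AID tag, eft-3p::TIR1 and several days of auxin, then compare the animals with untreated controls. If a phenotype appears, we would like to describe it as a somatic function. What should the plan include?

Include a direct measurement of your protein in germ cells. Days of auxin with this driver can deplete it there too, so the phenotype alone cannot locate its function. Experience varies between labs, making your own strain the one to test. Image or immunostain treated, untreated and TIR1-free tagged animals at your assay's dose, timing and stage, and confirm somatic loss. Call the function somatic if germline levels hold. If they decline or remain uncertain, test a germline driver, and reserve the claim until you obtain the phenotype with germ cells demonstrably spared.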